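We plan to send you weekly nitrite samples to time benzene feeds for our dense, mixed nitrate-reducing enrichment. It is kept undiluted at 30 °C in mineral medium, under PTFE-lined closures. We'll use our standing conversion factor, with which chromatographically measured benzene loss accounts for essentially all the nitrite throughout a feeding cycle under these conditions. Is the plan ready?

Most people would ask about benzene soaking into rubber, but your liners address that. Converting a community's output into one substrate does resemble a risky shortcut, since other contributors can pad the total. Heavily diluted enrichments can make substantial nitrite before using any benzene, probably from vitamins.

For that to mislead you, a sizeable share of your nitrite would have to come from something else. Your direct benzene balance leaves no such share, and it covers the whole cycle in the conditions you'll be using.

The plan is ready. Send the weekly samples, apply your established factor to the nitrite formed since the last feed, and replenish benzene at your usual threshold.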